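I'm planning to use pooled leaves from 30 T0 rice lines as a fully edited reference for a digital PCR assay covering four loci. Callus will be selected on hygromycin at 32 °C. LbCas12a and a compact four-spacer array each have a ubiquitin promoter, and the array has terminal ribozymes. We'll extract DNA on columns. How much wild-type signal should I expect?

Your reference depends on a self-sufficient system running to completion, given enough expression and time. Neither guarantees completion, and differences between designs can survive even a long incubation.

Although Cas12a processes arrays, one with ribozymes only at its ends can leave most regenerated rice lines incompletely edited. Your pool could therefore contain substantial wild-type DNA, which you would misread as assay background.

Near-total biallelic editing comes from having both a dedicated Pol II cassette and a hammerhead and HDV pair around every crRNA. Keep your promoters, and rebuild the insert as four such units. The advantage is unexplained and other groups' results vary, so verify it against your present array, using the same spacers and at least 30 lines each. Sequence all four amplicons from each plant, and pool only those that are biallelic throughout.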